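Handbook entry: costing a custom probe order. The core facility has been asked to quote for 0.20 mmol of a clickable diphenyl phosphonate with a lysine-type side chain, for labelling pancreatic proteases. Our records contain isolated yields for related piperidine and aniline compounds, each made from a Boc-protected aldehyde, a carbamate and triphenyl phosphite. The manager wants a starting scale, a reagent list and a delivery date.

1. Fix the route before pricing it. Boc serves piperidine and aniline side chains, at roughly 30–50%, but those records mislead here. Singly protected aminopentanal cyclises, and even two Boc groups leave the condensation at 5% or lower. Quote for 5-azidopentanal, at about 60–70%.
2. Order 5-bromopentan-1-ol, sodium azide and Dess-Martin periodinane. Allow 18 hours for aqueous displacement at 80 °C and 4 hours for oxidation.
3. Budget for small, shielded batches without distillation, because these azides can explode. Extract the alcohol into ether and wash away azide salts before using dichloromethane, acid or copper.
4. Allow 16 hours for condensation with the alkynyl carbamate, using copper(II) triflate in dichloromethane. Omit reductants, which could trigger cycloaddition. A different phosphite means reconsidering both catalyst and solvent.
5. Reserve three days for amine release with polymer-supported triphenylphosphine in THF, with water for hydrolysis.
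6. Pilot every step, since the quoted yields rest on few examples and cover condensation alone.
7. Divide the target by the product of all fractional yields. If the other steps together retained half, you would need 0.20/(0.60 × 0.50), or about 0.67 mmol. Double Boc would demand at least 8 mmol.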